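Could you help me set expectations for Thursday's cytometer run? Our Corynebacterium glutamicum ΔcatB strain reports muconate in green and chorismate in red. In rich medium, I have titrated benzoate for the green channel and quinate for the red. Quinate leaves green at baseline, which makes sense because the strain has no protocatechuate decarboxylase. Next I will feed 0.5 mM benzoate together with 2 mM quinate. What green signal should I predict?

Most people would read the answer off the benzoate curve, but you should predict a higher signal. Quinate cannot become muconate here, yet even 0.1 mM can amplify the response to benzoate. The effect requires QsuB, which sends quinate carbon to protocatechuate, in the other branch of the β-ketoadipate pathway. Your separate titrations cannot reveal this.

1. Run no addition, benzoate, quinate and both on the same day, in biological replicates. Confirm that benzoate leaves the sensor unsaturated, and track growth.
2. From mean green fluorescence, calculate E = (both − quinate)/(benzoate − no addition). Independence gives 1, and an excess beyond replicate scatter means enhancement. Check red too, swapping the precursors' roles.
3. Lower the quinate stepwise, then repeat in cells carrying only the green sensor.
4. Delete qsuB and rerun all four conditions. Expect the enhancement to disappear.
5. Recalibrate both channels, since the deletion raises the chorismate response to quinate.

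The evidence is limited to fluorescence in rich medium, so measure the size yourself and use HPLC before claiming extra muconate.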